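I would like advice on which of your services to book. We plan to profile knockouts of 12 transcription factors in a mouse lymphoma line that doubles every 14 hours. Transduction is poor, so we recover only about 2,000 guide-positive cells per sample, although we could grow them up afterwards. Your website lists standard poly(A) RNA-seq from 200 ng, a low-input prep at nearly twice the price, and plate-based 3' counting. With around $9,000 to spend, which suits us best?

I'd book plate-based 3' counting and harvest early. Twelve knockouts with two guides each and three independent transductions, plus controls, makes about 80 samples. That leaves roughly $110 each, which usually covers 3' counting but rarely standard libraries. Confirm that the quote includes sequencing and that the prep accepts a few thousand cells.

1. Collect around day 4 after transduction, or day 2 for essential factors. With longer expansion, a response can fade by about day 7, possibly because unedited cells take over or knockouts compensate. Sorting 2,000 cells on day 2 could give 20,000 by day 4, although sorting may cause a lag.
2. Include non-targeting and intergenic cutting controls in every replicate and harvest day.
3. Harvest at similar densities in log phase, keeping a pellet to check editing.
4. Submit RNA at equal concentrations, randomised across one plate, and aim for 3 to 5 million reads per sample.

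Standard poly(A) is better if you need splicing or isoform information, so keep it for following up the best hits. The low-input prep is worth its price only for samples below the 3' input minimum.

Fading doesn't occur in every system, so before booking, check known targets of two or three factors by qPCR on days 2, 4 and 7. If the changes hold or grow, you can expand for longer. Also follow the guide-positive fraction in an unsorted culture for ten days. Any guides that drop out will flag the factors needing the earliest collection.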